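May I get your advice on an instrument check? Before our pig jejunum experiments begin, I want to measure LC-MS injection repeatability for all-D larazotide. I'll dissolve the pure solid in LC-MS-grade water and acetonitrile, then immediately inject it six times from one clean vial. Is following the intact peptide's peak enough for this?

Yes, follow the intact peak and run the six injections as planned. Extra analytes matter when this peptide is incubated with mucosa. On ischemia-injured pig jejunum ex vivo, it loses glycines from its ends, achieves only about twice the L form's lifetime and gives a different major fragment. Not every lab gets the same result, so tissue work calls for a local check of the parent and trimmed products.

Your vial holds freshly dissolved pure peptide in clean solvent. It contains no tissue or enzymes, and your question concerns only the instrument's consistency.

Equilibrate the column, choose a concentration within the linear range and run a solvent blank. Make the six injections at the same volume, then run another blank to assess carryover. Integrate every peak with the same settings. For both area and retention time, calculate the percent relative standard deviation as 100 times the standard deviation divided by the mean.

If those values and the blanks meet your usual acceptance limits, pass the instrument check on the parent peak alone.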